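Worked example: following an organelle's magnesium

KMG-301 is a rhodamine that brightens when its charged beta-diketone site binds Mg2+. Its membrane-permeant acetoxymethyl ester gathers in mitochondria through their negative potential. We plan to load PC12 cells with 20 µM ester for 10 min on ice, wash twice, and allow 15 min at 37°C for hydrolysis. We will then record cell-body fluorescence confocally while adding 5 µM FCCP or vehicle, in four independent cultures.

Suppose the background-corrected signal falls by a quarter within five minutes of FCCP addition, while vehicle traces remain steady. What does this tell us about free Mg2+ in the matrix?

My first thought is that a probe drawn in by membrane potential might leave when FCCP removes that potential. That happens with dyes such as TMRE, but here the permeant cation is the ester. Hydrolysis exposes a charged binding site and leaves a much less permeant molecule trapped in the matrix. Some unhydrolysed ester could escape, but to explain the result it would have to supply about a quarter of the signal, despite the washes, the warm incubation and its masked Mg2+ site. I am also measuring the whole cell body, so dye that merely moved into the cytosol would still be counted and would still meet Mg2+. Leakage seems unlikely to account for much of this fall.

I next wonder about the other things FCCP changes, since it lowers matrix pH from roughly 8 towards 7 and releases stored Ca2+. The binding site should remain deprotonated across that range, and rhodamine fluorescence is fairly insensitive to it. This type of site also binds Ca2+ only weakly, so micromolar changes should contribute little beside Mg2+ near the millimolar range. The steady vehicle traces argue against bleaching or drift.

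I would read the result as a fall in free matrix Mg2+ within minutes of depolarisation, consistent with its release from mitochondria. I wouldn't call it a 25% fall in concentration, because that needs calibration for the binding curve and the fluorescence of unbound dye. Showing that the ion actually enters the cytosol would take a separate measurement there.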